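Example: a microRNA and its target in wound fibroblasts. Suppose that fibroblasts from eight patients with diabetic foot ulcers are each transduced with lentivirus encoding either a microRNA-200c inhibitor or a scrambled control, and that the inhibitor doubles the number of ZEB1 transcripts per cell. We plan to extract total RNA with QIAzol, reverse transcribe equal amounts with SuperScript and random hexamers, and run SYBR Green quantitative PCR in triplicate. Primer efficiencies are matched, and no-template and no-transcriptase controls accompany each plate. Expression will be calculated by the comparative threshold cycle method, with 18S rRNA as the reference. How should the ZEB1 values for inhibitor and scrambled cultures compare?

Let's start with what the instrument sees. SYBR Green reports double-stranded product, and the threshold cycle tells us how much starting cDNA there was. Random hexamers copy both ZEB1 mRNA and 18S rRNA, so the reference needs no poly(A) tail. Because we load equal amounts of RNA and normalise to 18S, we are really measuring ZEB1 per unit of ribosomal RNA. That tracks ZEB1 per cell as long as ribosome content per cell stays similar.

So we should ask whether 18S itself could move. Diabetes might alter ribosome content, but each patient supplies both cultures, so that effect cancels within the pair. Both cultures also receive lentivirus. We are left with a specific effect of the inhibitor, perhaps through cell growth. To erase the doubling, it would have to double the ribosomal RNA per cell, and to mimic a doubling with ZEB1 unchanged, it would have to halve it. Either would be a major change in cell physiology, and we have no reason to expect that here. A shift of 10 to 20% would only move our answer to roughly 1.7- to 2.5-fold.

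Could something else supply the signal? Genomic DNA or primer dimers could add a background to both cultures and compress the ratio, but our no-transcriptase and no-template controls would reveal them. If the inhibitor did nothing, we would see the same gap between ZEB1 and 18S in both cultures, giving a ratio near one.

We should therefore expect ZEB1 to read about twofold higher in the inhibitor cultures. With the cDNA diluted enough to keep the abundant 18S in its measurable range, its threshold cycle should be similar in both, while ZEB1 crosses about one cycle earlier with inhibitor. That gives a ΔΔCt near −1 and a relative expression near 2 against each patient's scrambled control.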